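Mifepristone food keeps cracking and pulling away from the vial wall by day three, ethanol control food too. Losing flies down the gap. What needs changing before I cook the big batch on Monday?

The food is most likely drying out and shrinking. Since the controls do it too, mifepristone itself is not the cause. For Monday, I would shorten the drying time, store the vials sealed and raise the humidity where the flies live.

These are the causes to check, likeliest first:

- The incubator may be too dry. Aim for 60 to 65% relative humidity, measured beside the vials. Add a tray of water and move racks away from the fan, especially at 29°C.
- The vials may be losing water before use, particularly if you leave them out to evaporate the ethanol. For drug mixed into the food, let them set under cloth for about two hours, then plug and bag them once condensation has cleared. Store at 4°C and use within two weeks.
- The food may be too stiff. Weigh the pot before and after cooking and replace the lost water. If that isn't enough, try 5 to 10% more water, keeping agar around 0.7 to 1% and dosing the drug for the final volume.
- There may be too much ethanol. Keep it to about 1 to 2% in both foods and stir it in thoroughly at 55 to 60°C. For example, 8.6 mL of a 10 mg/mL stock per litre gives 200 µM.

Before Monday, weigh a few existing vials without flies and leave them in the incubator for three days, half in a sealed box with a damp towel. Include plain food too. If only the boxed vials hold their weight and stay intact, humidity is your fix. If boxed vials also shrink, look at cooking and storage, and if only the ethanol vials fail, reduce the solvent or their extra drying time.

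Meanwhile, flip onto fresh food every two days, which gets the flies out before the gap opens. If this is a survival experiment, record trapped flies as censored rather than dead.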